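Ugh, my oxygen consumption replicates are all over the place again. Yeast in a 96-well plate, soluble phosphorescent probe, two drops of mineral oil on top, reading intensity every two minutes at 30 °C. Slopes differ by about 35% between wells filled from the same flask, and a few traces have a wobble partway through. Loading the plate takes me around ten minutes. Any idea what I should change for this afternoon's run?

My best bet is the oil. Drops vary in size, so each well lets oxygen back in at a different rate. Settling yeast and temperature drift are the next suspects, and you can tackle all three this afternoon:

- Pipette 100 µL of prewarmed oil onto each well, slowly and by reverse pipetting. This also avoids bubbles, which could explain the wobbles.
- Remix the yeast before every transfer, since they settle noticeably in ten minutes. Dispense medium and probe first, then add cells with a multichannel, aiming for two minutes.
- Warm the plate, medium and reader to 30 °C and load on a warm block, because the probe dims as it warms.
- Turn off shaking during the read, and skip the outer wells if you can.

Run about six replicates plus three cell-free probe wells. Leave out the first five to ten minutes, until the blanks flatten, then fit the linear part over the same signal range in each well. Use lifetime mode if your reader has it, as it is much less sensitive to volume and meniscus shape.

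Take a quick OD600 before oiling. Slopes that track OD point to uneven cell numbers, while drifting blanks suggest temperature. If neither shows up and the scatter persists, inspect the odd wells for bubbles or incomplete oil cover.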